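Around the central veins of certain mutant mouse livers, a thin band of cells still stains for the enzyme that activates carbon tetrachloride. You'd predict a thin band of damage after a dose, yet there may be none detectable. Possibly the cells activate too little to die. Seeing that one requirement is met tempts us to assume all the others.

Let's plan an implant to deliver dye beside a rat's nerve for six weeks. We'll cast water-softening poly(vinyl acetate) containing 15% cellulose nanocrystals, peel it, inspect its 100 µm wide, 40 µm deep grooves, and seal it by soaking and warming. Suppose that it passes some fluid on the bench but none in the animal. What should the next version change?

Our visible groove is the stained band, and delivery is the outcome we've assumed will follow. Only the reasoning carries over, of course, since the trouble here is mechanical. If we take good grooves and a trickle on the bench as proof of a sound channel, we'll blame scar tissue and start testing coatings.

But this device has two ways to close. Soaking and bonding take away half to three quarters of the cast depth. Then, in the body, the wet film is so soft that a wide roof can adhere to the floor.

Each needs its own correction. Press the dried film at 90 °C for an hour while it's still on the mold, and verify the height in bonded cross-sections. Then halve the width. Even pressed channels collapse in the animal at 100 µm, whereas, on the limited evidence available, 50 µm channels go on delivering for six weeks.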